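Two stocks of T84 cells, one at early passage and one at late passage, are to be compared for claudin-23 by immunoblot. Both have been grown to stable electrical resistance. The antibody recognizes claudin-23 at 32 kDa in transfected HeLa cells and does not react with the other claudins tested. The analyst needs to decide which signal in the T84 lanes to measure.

An antibody reports a protein wherever it migrates, including inside assemblies that SDS fails to separate. Endogenous claudin-23 in T84 cells can appear near 130 kDa, probably for this reason, so the HeLa band cannot locate it.

Write the loading-normalized signal at position x as S(x) = C(x) + B(x), where C comes from claudin-23 and B is nonspecific. A knockdown leaving a fraction f of the protein gives approximately K(x) = fC(x) + B(x). Subtraction yields S(x) − K(x) = (1 − f)C(x). The background cancels, and a difference remains wherever claudin-23 runs, with no assumption about mass.

To observe every relevant x, separate and transfer 15 to 250 kDa and probe the intact membrane. Obtain S from non-silencing controls and K from two independent knockdowns, which guards against off-target effects. Match confluence and differentiation, since maturation raises C, and confirm that junctional staining drops.

Measure the bands reduced by both knockdowns in each stock, reporting their masses and preparation conditions. How preparation affects the high band is unknown, so repeat the check whenever the protocol changes.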